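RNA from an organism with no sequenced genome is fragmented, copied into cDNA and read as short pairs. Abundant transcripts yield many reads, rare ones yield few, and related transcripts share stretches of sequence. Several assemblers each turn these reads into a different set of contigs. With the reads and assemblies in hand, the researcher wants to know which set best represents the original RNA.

Most people would keep the highest RSEM-EVAL score. But omitting a transcript leaves reads unexplained, whereas duplicated or misjoined contigs still explain them, so bloat can survive the size penalty. TransRate rewards unambiguous, consistent read support, which even fragments provide. Their rankings can therefore nearly reverse, and picking one score largely picks the winner. Run both with identical reads and length cutoffs. Discard candidates short of complete BUSCOs, then favor the fewest duplicated BUSCOs among comparably complete ones. Labs differ on how often the scores agree, so compare your own rankings.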